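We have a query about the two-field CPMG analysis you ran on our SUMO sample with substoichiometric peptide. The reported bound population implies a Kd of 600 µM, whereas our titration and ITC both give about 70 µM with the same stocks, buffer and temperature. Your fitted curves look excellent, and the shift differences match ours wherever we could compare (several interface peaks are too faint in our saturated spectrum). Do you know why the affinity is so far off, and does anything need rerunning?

Most likely the fault is the standard assumption of equal free and bound R2. Your faint peaks suggest exchange within the complex, which raises its R2. The fit then undercounts the complex, inflating Kd despite good curves and shifts. Please use 70 µM and treat the rates as provisional.

I would refit the existing data with separate R2 values and the population fixed from your Kd and concentrations, reporting koff from both models. The refit should be at least as good, preserve the shifts and give large bound R2 values where peaks are faint.

To confirm the cause:

- Record HSQCs and CPMG on your saturated sample, then double the peptide and repeat. Unchanged broadening supports exchange within the complex, whereas recovery indicates residual free protein.
- Run peptide-free CPMG to exclude exchange in SUMO itself.
- Check that your ITC stoichiometry is near one, since inactive peptide also lowers the population and the refit could hide that.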